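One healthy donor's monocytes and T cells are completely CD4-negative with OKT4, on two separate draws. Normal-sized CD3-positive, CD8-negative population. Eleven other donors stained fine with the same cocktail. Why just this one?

This donor most likely has OKT4 epitope deficiency, a well-known inherited CD4 variant. A single amino acid change in the third domain of CD4 prevents OKT4 from binding, although the protein is still on the cell. Homozygotes appear completely negative, while heterozygotes stain at about half the usual intensity. It is most common in people of African ancestry and also occurs in Japanese and other populations.

Your details fit well. Monocytes and T cells have both lost the signal, it repeats across draws, and the cocktail works on everyone else. The normal-sized CD3-positive, CD8-negative population is almost certainly their CD4 T cells.

To confirm it, stain this donor and a known positive donor with OKT4 and, in a separate tube, a clone against the first domain, such as RPA-T4 or SK3 (Leu-3a).

- If the other clone stains normally, you have your answer. Genotyping the variant, rs28919570, is only needed if you want formal proof.
- If both clones are negative and the control works, repeat on washed cells with single stains, then check for CD4 by intracellular staining or western blot. True CD4 deficiency is extremely rare, but a confirmed absence would warrant sequencing and referral through your study's incidental findings procedure.

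For the rest of the study, I'd switch everyone to RPA-T4 or SK3 on the same fluorochrome, titrate it and run a few donors side by side with the old cocktail.

For the data you already have, you can use CD3-positive, CD8-negative cells as an approximate CD4 gate. It includes double-negative cells, such as many gamma delta T cells, so apply the same gate to all twelve donors when comparing them. There is no need to exclude this donor if the second clone stains normally.

It's also worth checking the other eleven for anyone with half-bright CD4. A heterozygote's percentages will be fine, but their OKT4 intensity would understate CD4 expression.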